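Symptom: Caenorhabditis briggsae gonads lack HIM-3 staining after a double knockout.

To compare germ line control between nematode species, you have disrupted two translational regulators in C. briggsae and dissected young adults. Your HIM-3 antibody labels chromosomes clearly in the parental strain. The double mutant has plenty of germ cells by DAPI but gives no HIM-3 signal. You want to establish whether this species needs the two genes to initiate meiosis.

Most people first repeat the stain with more antibody, then record a block if it stays blank. However, removing RNA regulators can eliminate a marker while leaving entry intact. C. elegans gld-1 gls-1 germ lines enter meiosis without detectable HIM-3, so that stain alone gives the opposite of the right answer. The cause is unknown and the evidence covers one allele combination. Test your own strain as follows, since even related genotypes are a poor guide.

1. Validate antibodies to REC-8 and phosphorylated SUN-1 on wild-type C. briggsae, because cross-reactivity is not guaranteed. The SUN-1 reagent must be phospho-specific, as the protein is also present before meiosis. If it fails, validate another independent meiotic marker.
2. Dissect mutants and wild type about 24 hours after mid-L4. Stain with both antibodies and DAPI, and test HIM-3 too, in a separate batch if necessary.
3. Verify penetration in the mutant with a germ cell antigen such as GLH-2. For a negative reference, use C. elegans gld-3 nos-3. Avoid gld-2 gld-1, which often shows some entry.
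4. Working from the distal tip, look for a strong decrease in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Residual chromosomal REC-8 is expected.
5. Record entry when nuclei past this point have envelope phospho-SUN-1, whatever HIM-3 shows. Disregard isolated labeled nuclei, which may be mitotic. Pachytene and gametes are unnecessary, because cells may abandon meiosis after starting.
6. Record no entry only when nucleoplasmic REC-8 extends throughout and both meiotic morphology and meiotic markers are absent. If REC-8 and morphology indicate entry without marker staining, try another marker before deciding.
7. Give the positive fraction and the markers used for each genotype.

Agreement among independent readouts is what settles the question, since staining controls cannot show that the mutant still makes HIM-3. A positive result demonstrates entry but leaves axis assembly and meiotic completion untested.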